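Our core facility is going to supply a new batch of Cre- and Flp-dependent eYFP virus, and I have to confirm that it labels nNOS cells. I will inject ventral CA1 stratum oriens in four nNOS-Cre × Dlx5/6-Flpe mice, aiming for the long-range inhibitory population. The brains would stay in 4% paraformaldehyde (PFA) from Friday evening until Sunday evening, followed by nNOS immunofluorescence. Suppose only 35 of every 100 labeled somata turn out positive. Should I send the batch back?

That figure would not justify returning it. About a third is what these neurons give after a weekend in 4% PFA, because such heavy fixation makes much of their nNOS undetectable. A short stay in 1% brings somatic overlap to around three quarters.

Move the dissection to a weekday and **drop-fix in 1% PFA for under 24 hours**. Keep both changes, as either concentration or time could be behind the loss. Stain 50 µm sections with Cayman rabbit anti-nNOS (160870) at 1:1000.

When a soma looks blank, follow its eYFP-filled dendrites before scoring it. Some cells show nNOS only in those branches. Make sure the signal is inside the labeled process, and list completely negative cells as unresolved.

Since some added staining could be nonspecific, include a no-primary control and ideally nNOS-knockout sections. Test the batch for leak by injecting mice without Cre or without Flpe, which should have no eYFP.

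If the controls pass and about three quarters of somata stain after light fixation, keep the virus.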